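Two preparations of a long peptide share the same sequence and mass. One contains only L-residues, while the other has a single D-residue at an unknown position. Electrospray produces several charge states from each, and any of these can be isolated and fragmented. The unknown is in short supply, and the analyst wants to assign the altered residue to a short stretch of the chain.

Choose the precursor charge by its ability to reveal a known central epimer, then compare HCD intensities at that charge. For a scarce lipidated peptide of about thirty residues, start with 4+. For other peptides without a standard, the higher abundant charge is only a guess.

The reasoning begins with the fact that epimers yield identical fragment masses, leaving only intensities to distinguish them. Lower proton mobility might seem to protect those differences, but 3+ can fragment thoroughly and carry no site information. Nobody knows why, and a complete reference ladder cannot establish suitability.

Excess energy also erases differences. Begin at 20% normalised collision energy and tune within 15–30% for contrast between epimer and reference, even at some cost in signal. Expect contrast to fade near 40%.

Because spectra fluctuate, acquire about twenty per sample under identical conditions. Match b and y ions within 10 ppm, keeping fragment charges separate. Raw intensity scales with the amount sprayed, so cancel that factor in each spectrum:

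I = fragment intensity / sum of all matched intensities.

For each y²⁺ ion, calculate ΔI = mean I(sample) − mean I(reference), and apply a t-test using the replicate scatter. The b and y³⁺ ions are much less informative. Independent reference runs should give ΔI near zero.

Plot ΔI along the sequence and select the strongest significant increase. A y(n) ion contains the last n of N residues, so it arises from cleavage after residue N − n. The enhanced cleavage tends to lie one or two bonds C-terminal to the inversion, giving candidates N − n and N − n − 1. The offset varies, so report about three residues and confirm with a synthetic epimer.

Only central sites are known to respond, and all-L contamination weakens the change, so a flat plot excludes nothing. The evidence is narrow. Validate new sequences, short peptides, multiple inversions and trace detection with your own standards.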